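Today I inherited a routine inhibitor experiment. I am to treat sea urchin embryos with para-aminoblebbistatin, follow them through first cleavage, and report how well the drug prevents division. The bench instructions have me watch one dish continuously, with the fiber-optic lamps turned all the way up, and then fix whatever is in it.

A count from that dish could make an effective inhibitor look weak. Whatever its reputation for photostability, 5–7 minutes of intense white light can end the arrest without washout, allowing prompt furrowing and even full division.

I will keep my culture under foil, check only throwaway aliquots in dim light, and fix unexposed embryos for the count. Since the safe exposure is not established, I will also light spare samples for different times and compare them with dark siblings held at the same temperature.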